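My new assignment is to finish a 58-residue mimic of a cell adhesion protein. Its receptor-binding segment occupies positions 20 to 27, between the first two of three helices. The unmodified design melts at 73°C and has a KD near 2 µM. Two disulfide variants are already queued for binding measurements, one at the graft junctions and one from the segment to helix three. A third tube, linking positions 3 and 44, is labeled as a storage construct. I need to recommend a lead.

Where do 3 and 44 sit? They close the far ends of the two helices holding the segment. If those helices tend to spread, this bond could swing the segment into place. That tube has to join the queue. Copying the parent's 2 µM into its row could be wrong by more than a factor of ten, and it might beat both other variants.

Does 73°C argue otherwise? It only tells me the helices resist unfolding, and misaligned helices can do that too.

I will check all three for disulfide-linked dimers, then run them with the parent across 5 nM to 50 µM. Each then needs its own twofold series, since concentrations suited to the parent could saturate a much tighter binder. I will lengthen the dissociation phase as well.

My recommendation will rest on KD and off-rate, benchmarked against the adhesion protein with its ungrafted contacts mutated away. Distant bonds are not known to win routinely, but I should believe a large, repeatable improvement. A complex structure would help check the geometry.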